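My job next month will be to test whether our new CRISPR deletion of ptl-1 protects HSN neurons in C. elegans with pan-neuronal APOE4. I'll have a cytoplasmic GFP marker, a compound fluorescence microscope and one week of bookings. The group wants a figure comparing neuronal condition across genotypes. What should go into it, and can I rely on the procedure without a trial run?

The figure should center on the axon's route from soma to vulva. Kinks there resemble guidance mistakes, but nearly all axons project properly at L4. By adult day 3, abnormal routes are nearly three times as common with APOE4 as in controls, and ptl-1 deletion partly suppresses both them and bagging, or internal hatching. Soma measurements would mislead me, because the deletion alone gives a larger, dimmer-looking cell without extra bagging.

First, I'll grow control, deletion-only, APOE4 and combined strains, keeping some of each fertile to score bagging. Every imaging group gets FUdR from mid-to-late L4, as a precaution against larvae distorting the anatomy.

On day 3, I'll image 80–100 animals per genotype, taking only those exactly on their sides, and have someone conceal the genotypes.

I'll pass an axon that runs ventrally in one segment or forms two segments at a right angle. I'll fail one with an extra turn around 90°, an atypical stretch around 45° or an anterior hook, even if it is unbroken. The fractions go into a chi-squared test, with path length as support.

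Blebbing, beading and missing processes or cells get their own column, since they also appear by day 3 and track bagging. Both APOE4 and the deletion dim GFP, so an apparent absence needs independent confirmation.

What can I take on trust? FUdR works, and the age, sample size and shape rules need no pilot. DIC is only my first thing to try for confirming loss. Informal observation suggests classical degeneration isn't always evident. Both scores need validating in our strains, which the parallel bagging counts will let me do.

I'll go ahead, describe kinks as an age-related shape change without inferring cell death, and offer either score as evidence of rescue only if it ranks all four populations as bagging does.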